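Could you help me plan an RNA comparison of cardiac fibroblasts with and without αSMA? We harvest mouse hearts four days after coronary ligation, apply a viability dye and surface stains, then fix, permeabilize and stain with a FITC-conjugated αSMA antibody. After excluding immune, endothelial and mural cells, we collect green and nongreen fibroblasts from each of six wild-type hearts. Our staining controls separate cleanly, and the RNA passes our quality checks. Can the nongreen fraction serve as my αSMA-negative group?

Your green signal comes from an antibody bound to αSMA, so it reflects the protein present at fixation. You can use the nongreen fibroblasts as your negative group.

Day 4 would be a concern if the color came from an αSMA promoter driving GFP. That early after infarction, such a reporter can miss roughly four fifths of the cells containing the protein, probably because GFP appears late. Those cells then crowd the negative tube, and one must sort on the protein or wait for a validated later day. Your mice carry no reporter, so that delay cannot affect your gates.

Go ahead with the ordinary comparison. Keep the thresholds set by your staining controls, and handle all six hearts identically. Run your usual post-sort purity check, then use extraction and library kits suited to fixed cells. Prepare both fractions from a given heart in the same batch. Test differential expression with mouse as a pairing factor, and report the result as αSMA-positive versus αSMA-negative fibroblasts at day 4.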